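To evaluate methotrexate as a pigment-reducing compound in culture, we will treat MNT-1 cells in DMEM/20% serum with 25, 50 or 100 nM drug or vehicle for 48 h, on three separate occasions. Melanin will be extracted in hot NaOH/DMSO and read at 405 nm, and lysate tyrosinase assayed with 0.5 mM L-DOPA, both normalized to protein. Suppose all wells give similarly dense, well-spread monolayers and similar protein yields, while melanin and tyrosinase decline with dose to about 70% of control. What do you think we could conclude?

Alkaline melanin extraction and lysate DOPA oxidation are standard assays for pigmented melanocytic cells. They rely on enough pigment to exceed background absorbance, abundant tyrosinase, and protein being a fair measure of cell material. MNT-1 cells are rich in both eumelanin and tyrosinase, so they suit these methods well.

Methotrexate is an antifolate that can slow proliferation at these concentrations, so the lower readings might reflect sick or dying cells. However, cell loss sufficient to explain a 30% decline should thin the monolayers and lower protein yield, and normalization would largely cancel it anyway. Fewer, larger cells could conceal some cytostasis, but with similar protein per well, the decline cannot come from an inflated denominator. Each well really contains less melanin and tyrosinase activity.

Methotrexate is also yellow, but its absorbance at 100 nM is roughly a thousandth of a unit or less, even before washing. It would not meaningfully affect either assay.

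The supported conclusion is that 25–100 nM methotrexate dose-dependently lowers melanin content and tyrosinase activity in MNT-1 cells, by up to about 30% at 48 hours, without overt toxicity. Because little free drug reaches the lysate assay, the result suggests that cells contain less active tyrosinase, and does not demonstrate direct enzyme inhibition. Whether expression, maturation or turnover changes, and whether that explains the entire pigment decline, would be questions for follow-up.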